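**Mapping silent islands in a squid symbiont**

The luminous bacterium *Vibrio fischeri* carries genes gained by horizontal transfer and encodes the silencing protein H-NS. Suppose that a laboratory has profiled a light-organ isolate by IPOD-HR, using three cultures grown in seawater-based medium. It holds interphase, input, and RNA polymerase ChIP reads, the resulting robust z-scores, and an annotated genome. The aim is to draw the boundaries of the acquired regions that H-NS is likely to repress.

An IPOD score describes how well DNA is recovered at a phenol-chloroform interphase, and protein-coated DNA can be recovered poorly. In the related *V. cholerae*, AT-rich acquired regions that overlap H-NS binding often form long negative stretches. Positive domains there are also silent, but are GC-richer and enriched for metabolic genes. Searching for enrichment alone thus yields a convincing but incomplete map at any threshold. The search must run in both directions.

Begin by smoothing the scores in 256 bp and 512 bp windows. A seed is a span of at least 1,024 bp whose median in the 512 bp track exceeds the 90th percentile of the 256 bp track. The 75th percentile gives looser calls, and all these settings are starting points. Lengthen each seed while its median stays above the cutoff, ending at zero crossings. Now reverse the sign of every score, derive fresh cutoffs, and call a separate negative class.

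The essential control is to find each negative domain in the IPOD-versus-input track as well. A trough that appears only after polymerase subtraction may simply mark strong transcription and is rejected. In both classes, require low polymerase occupancy, consistency among cultures, and adequate unique input coverage, treating unmappable repeats as missing.

Before selecting on base composition, shuffle the domains with their lengths preserved to test each class against the remaining genome for AT content, mobile elements, and known binding sites. Check the sign of any established silent island directly. In a vibrio, the negative class is the likelier H-NS class, although both are retained.

This expectation is provisional, because the cause of depletion is unproven and the *V. cholerae* assignment rests mostly on ChIP-seq from a different strain. Confirm it with binding data or an *hns* deletion. In the mutant, examine each wild-type interval for increased polymerase and transcripts. Only some may respond, and scores in H-NS-dependent troughs should rise.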